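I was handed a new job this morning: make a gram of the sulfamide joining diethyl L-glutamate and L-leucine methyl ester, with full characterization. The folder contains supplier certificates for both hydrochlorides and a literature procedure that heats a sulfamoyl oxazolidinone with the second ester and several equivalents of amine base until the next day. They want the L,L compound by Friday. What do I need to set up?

An amino ester's configuration is only as secure as its α-hydrogen, which is weakly acidic. I have two such centres, and this procedure leaves both in hot base all night. Its being published doesn't guarantee that they survive.

If I ran it and saw twinned carbon peaks, I'd be tempted to write "minor impurity" and wash again. But independent inversion of fractions p and q gives p(1−q) + q(1−p) of the wrong diastereomer, which can reach half the batch. Acid won't extract it, and its mass will look perfect.

So I'll go through the sulfamoyl chloride, doing all the heating before any base is present.

Today I'll heat the glutamate hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride at 60 °C to reflux, venting through an acid gas trap. After 24 hours I'll strip the solvent, stir the residue in ether for an hour, filter and concentrate.

That crude goes straight into dichloromethane at about 0.14 M with 1.1 equivalents of the leucine salt. I'll chill it in ice and add triethylamine last, starting with 1.3 equivalents. Neutralizing everything takes about 2.1, so if it stalls I'll cool it again and top up. It gets 30 minutes at room temperature, washes with 1 M hydrochloric acid and brine, and a column.

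I must save some crude, since the column could shift the ratio. In both samples I'll look for paired α, β and carbonyl carbons, allowing for overlaps, and integrate resolved methoxy or NH protons. Spiking with a small batch from D-leucine ester will show whether I can see the other diastereomer at all. Enantiomeric purity needs chiral HPLC.

The warning rests on one laboratory's experience, and deprotonation is only the likely cause. My batch has to pass these checks before I label it L,L.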